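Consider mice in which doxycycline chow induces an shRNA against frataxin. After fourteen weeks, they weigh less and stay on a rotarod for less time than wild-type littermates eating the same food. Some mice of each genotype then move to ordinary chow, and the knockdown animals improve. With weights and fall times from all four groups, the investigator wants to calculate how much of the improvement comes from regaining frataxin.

Start with what determines a score. Let p be the frataxin level, and let d equal 1 on doxycycline and 0 off it. Write mean performance as

Y = F(p) − d[c + S(p)].

F is performance without drug, and c is the drug's cost to any mouse. S is its extra cost to a deficient mouse, plausible because doxycycline inhibits mitochondrial translation. At normal frataxin, S is zero.

Withdrawal moves knockdown mice from p₀ to p₁, so they gain F(p₁) − F(p₀) + c + S(p₀). Wild-type and non-targeting mice gain only c. Subtraction gives the genotype × withdrawal interaction:

I = F(p₁) − F(p₀) + S(p₀).

This can be positive even if no frataxin returns. Healthy controls cannot cancel S, because they never experience it.

We must therefore change p while holding d at 1. Raising frataxin to p₂ gives

R = F(p₂) − F(p₀) + S(p₀) − S(p₂).

R is zero unless frataxin changes. It measures the protein's benefit under doxycycline, including any restored drug tolerance. The design follows.

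1. To raise p despite knockdown, put an shRNA-resistant frataxin cDNA in an AAV that reaches the affected cells.
2. Because excess frataxin is toxic, pilot doses for near-normal expression. Intravenous dosing that corrects the brain can overshoot in the heart by roughly twentyfold and kill.
3. To estimate R, randomize impaired mice, balanced for performance, to restoring or empty vector on unchanged doxycycline.
4. For comparison, include withdrawal, medicated controls without knockdown, uninduced transgenics and healthy vector recipients.
5. Track weight and rotarod for about twelve weeks. Measure frataxin in nervous tissue, heart and muscle at baseline, early and at the end, with a downstream marker and neuron counts.

Positive R supports rescue. Improvement only after withdrawal, especially before frataxin rises, points toward S, although poor delivery, overexpression and earlier neuron loss must be checked.

Support for S is thin and inconsistent across labs, and small protein gains might suffice for recovery. Test it by giving doxycycline to mice made deficient another way.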